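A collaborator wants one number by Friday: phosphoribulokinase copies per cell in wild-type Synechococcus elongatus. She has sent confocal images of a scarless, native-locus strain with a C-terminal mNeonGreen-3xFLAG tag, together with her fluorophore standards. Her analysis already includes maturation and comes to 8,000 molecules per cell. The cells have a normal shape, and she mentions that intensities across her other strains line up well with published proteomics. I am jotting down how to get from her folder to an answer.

Proteins tagged this way in S. elongatus tend to be present at only about half their wild-type level, even when the edit is scarless. The likely error therefore has a direction, and sending back 8,000 would probably understate the answer. I cannot excuse this protein for being a Calvin cycle enzyme. Her maturation adjustment covers dark molecules but not absent ones, and her agreement with proteomics would look just as good if every fusion were halved.

I should first ask whether the imaged clone was fully segregated and had lost its marker, as a remaining cassette could have brightened it.

Assuming it passes, I divide by r, the fusion's abundance relative to the untagged protein. Nobody has measured that here, so I take 0.5, and 8,000 / 0.5 gives about 16,000 copies. That is Friday's number. I will tell her that the factor is tentative, and that the truth could be near 8,000 or above 20,000.

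If she needs better, we will grow roughly four flasks each of fusion and parent in the same incubator, then compare whole-cell lysates by mass spectrometry using kinase peptides present in both. Adding several unrelated fusions would show whether their ratios are close enough to justify one factor for her collection.

The reference must be the bulk proteome. I will look at the kinase's binding partners, but they may be pulled down in abundance too, so an unchanged ratio within the complex would not clear the tag. Nor will I assume that carbon flux is normal in this strain.

I also want a western, in case free mNeonGreen is contributing signal, and an independent absolute count from untagged cells under similar light. Dividing my estimate by that count should give something near one.

My reply will warn her against doubling everything. Sec-exported proteins and fusions with faulty localization, shape or segregation fall outside the default, and different species, tags or termini need their own measurement. Her broad ranking can stand as it is.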